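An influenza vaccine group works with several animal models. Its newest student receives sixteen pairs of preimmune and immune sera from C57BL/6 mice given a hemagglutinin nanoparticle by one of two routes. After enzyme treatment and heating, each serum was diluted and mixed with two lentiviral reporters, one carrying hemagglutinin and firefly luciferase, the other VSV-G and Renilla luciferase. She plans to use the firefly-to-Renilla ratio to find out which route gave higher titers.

**1. Check the serum species first. Does it give her a reason to change the standard?**

It does not. The concern arises with ferret sera, which can neutralize VSV-G nonspecifically even after heat and receptor-destroying enzyme. For those, she would start by piloting the RD114-derived envelope RdPro. Her sera came from mice, so VSV-G is a sensible standard and she should proceed.

**2. How does she get from the readings to an answer?**

She subtracts background from both channels, divides firefly by Renilla, and expresses each ratio as a percentage of the mean no-serum ratio. She then fits each dilution series, takes the reciprocal dilution at 50%, and compares log titers between the routes. The preimmune sera show whether any activity preceded vaccination.

**3. Why is dividing by Renilla sound in this case?**

Apparent target infectivity is the true value divided by the standard's surviving fraction. With mouse serum that fraction should be about one, which her routine look at the Renilla readings can confirm. The division therefore reduces shared well-to-well variation without making neutralization look weaker.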